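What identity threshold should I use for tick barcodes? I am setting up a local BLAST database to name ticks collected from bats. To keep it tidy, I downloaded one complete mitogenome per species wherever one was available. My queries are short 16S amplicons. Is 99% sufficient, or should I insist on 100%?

Neither threshold protects you from a wrongly named mitogenome, which can match perfectly. With one record per species, you have nothing to check its label against.

Add several independent, voucher-backed 16S sequences for every tick plausible on your bats, including species without mitogenomes. Otherwise, the correct answer may never appear. Align only your amplified stretch and make a bootstrapped maximum-likelihood tree. Set aside, pending verification, any mitogenome whose stretch fails to group with independently identified examples of its species. Only then choose a threshold, using the gap between within-species and between-species distances.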